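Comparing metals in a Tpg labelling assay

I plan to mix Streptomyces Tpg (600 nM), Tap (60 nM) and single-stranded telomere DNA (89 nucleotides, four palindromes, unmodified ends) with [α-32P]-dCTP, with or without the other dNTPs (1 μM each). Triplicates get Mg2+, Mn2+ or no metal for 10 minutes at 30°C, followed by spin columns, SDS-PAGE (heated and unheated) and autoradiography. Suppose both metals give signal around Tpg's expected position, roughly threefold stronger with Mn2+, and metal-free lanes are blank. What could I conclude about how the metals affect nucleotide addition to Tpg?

The palindromic template has a free 3′ end that could fold back and prime its own labelling, which Mn2+ may favour by relaxing polymerase specificity. At roughly 28 kDa, this DNA would pass through the spin column with Tpg and could run near it. Both reactions need metal and both products survive heating, so your controls cannot reliably separate them.

You could conclude that Mn2+ gives more labelled product, but not that it increases addition to Tpg. Repeat with each metal, omitting Tpg, treating products with proteinase K, and using a 3′-blocked template. Compare the metals using only signal that requires Tpg and is protease-sensitive.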